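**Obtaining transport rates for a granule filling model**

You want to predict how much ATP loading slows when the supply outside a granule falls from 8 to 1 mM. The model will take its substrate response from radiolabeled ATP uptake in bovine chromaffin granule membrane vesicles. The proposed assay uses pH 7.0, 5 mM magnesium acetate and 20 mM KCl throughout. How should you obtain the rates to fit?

The detail that matters is the constant 20 mM KCl across an eightfold ATP range. Under these conditions, that is about optimal at 8 mM ATP, but the optimum drops to about 5 mM chloride at 1 mM ATP. Uptake falls steeply past the optimum, so the low-ATP points are depressed. A fit would assign that loss to substrate shortage, and the model would inherit the mistake.

**Correct the assay.**

1. Pair ATP with chloride. For 1, 3, 5 and 8 mM ATP, use approximately 5, 9, 14 and 20 mM KCl, allowing for any chloride brought in by other stocks.
2. Bring KCl plus potassium acetate to the same total in all tubes. Leave pH and magnesium as planned.
3. Regenerate ATP using 10 units of creatine kinase per 0.5 ml and 0.5 mM creatine phosphate.
4. Check the recipe for inhibitors. Expect to lose half the uptake with about 20 µM phosphoenolpyruvate, or about 3 mM of either sulfate or phosphate.
5. Measure early, linear uptake in triplicate. Subtract matched blanks with 1 µM concanamycin B, and convert counts to rates using each mixture's specific activity.

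**Carry the distinction into the model.**

The paired series describes uptake at near-optimal chloride. If the model instead assumes that chloride stays constant while ATP falls, measure a series at that chloride concentration and state that the prediction applies only there. Do not treat its half-saturation value as the transporter's intrinsic affinity.

Also avoid representing inhibition by high chloride as a loss of voltage. Uptake nearly disappears above about 50 mM while most of the potential signal survives, and the real cause has not been identified.

Enter the rates as empirical values, each tied to its ATP and chloride concentrations, and use the paired series for the model's peak loading rates.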